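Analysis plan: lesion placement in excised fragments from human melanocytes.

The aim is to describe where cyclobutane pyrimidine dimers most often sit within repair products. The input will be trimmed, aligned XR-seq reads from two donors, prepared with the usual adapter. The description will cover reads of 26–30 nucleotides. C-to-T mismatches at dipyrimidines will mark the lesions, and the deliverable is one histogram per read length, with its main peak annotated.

One known hazard was considered in choosing the procedure. In human dimer libraries, reads of about 20–24 nucleotides are followed in the reference by the first three bases of the 3′ adapter much more often than expected, likely through mispriming and subsequent trimming. Short reads also carry an excess of lesions right beside the 3′ end. Work on 3′ incision positions or motifs therefore begins by dropping reads of every length whose next three reference bases, on the read's strand, match the adapter's start.

This project asks only for the main lesion peak at 26–30 nucleotides. The excess beside the 3′ end is confined to shorter reads, so it does not shape that peak, and the ordinary procedure is appropriate.

We will select the stated lengths, orient each read from 5′ to 3′, and record the position of every C-to-T mismatch at a dipyrimidine. Counts will be divided by the total for that length and donor. The main peak will be reported directly from each histogram, with no additional filtering.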